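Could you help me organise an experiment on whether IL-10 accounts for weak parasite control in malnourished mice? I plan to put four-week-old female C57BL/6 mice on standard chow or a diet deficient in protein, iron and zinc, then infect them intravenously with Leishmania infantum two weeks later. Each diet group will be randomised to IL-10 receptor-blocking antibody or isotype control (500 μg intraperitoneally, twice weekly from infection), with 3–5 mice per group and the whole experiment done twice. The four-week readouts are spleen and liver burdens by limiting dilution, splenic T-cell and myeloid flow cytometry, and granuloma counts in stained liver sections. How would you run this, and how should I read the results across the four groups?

If IL-10 explains the weak control, blocking its receptor should help malnourished mice more than well-fed ones. IL-10 also restrains parasite killing in normal mice, so the informative result is how much the gap between diets narrows.

Four weeks of systemic blockade could raise general inflammation, but releasing T cells and macrophages from IL-10 is the very effect you are testing. Both diets receive the antibody, so a shared inflammatory effect would lower both burdens without closing the gap, and the isotype covers the injections and antibody load. It therefore doesn't undermine the comparison.

Use several cages per diet, randomise antibody within cages, and aim for five mice per group in each run. Infect all groups from one parasite preparation, and weigh the mice at each injection. At harvest, weigh the whole spleen and liver and the pieces used for limiting dilution, then report burdens per organ and per gram, because malnutrition shrinks organs. Report absolute cell numbers from flow cytometry, including IFN-γ-producing T cells if possible, and score granuloma number and maturity blind. Analyse log burdens for each organ with diet, antibody and their interaction, treating experiment as a block. With 6–10 mice per group overall, only a fairly large interaction will be clear.

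Read the isotype groups first to confirm that malnutrition raises the burden. If blockade then lowers both diets by a similar fold, IL-10 limits control in both but doesn't explain the dietary defect. If it helps only the well-fed mice, the defect probably lies elsewhere. If it lowers burdens more in malnourished mice, with counts still above the detection limit, IL-10 contributes to the defect, and stronger T-cell responses and more mature granulomas would support restored immunity. If the two blocked groups end up level, IL-10 accounts for most of the weak control.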